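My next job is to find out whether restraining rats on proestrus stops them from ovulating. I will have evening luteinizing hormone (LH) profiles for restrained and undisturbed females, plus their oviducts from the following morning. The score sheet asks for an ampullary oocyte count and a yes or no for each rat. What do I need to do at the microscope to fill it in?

An empty ampulla won't justify a no. Stressed mice with flat LH usually have no oocytes, but occasionally some lie further along. That evidence comes from very few mice, so I need to check rats myself.

Whenever an ampulla is unswollen or empty, I'll needle open that oviduct from end to end. Lower oocytes get their own column, marked "timing unconfirmed", because I couldn't tell early release from quick transport. I'll replace "no" with "none detected by collection" and reserve it for rats with two completely empty oviducts.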